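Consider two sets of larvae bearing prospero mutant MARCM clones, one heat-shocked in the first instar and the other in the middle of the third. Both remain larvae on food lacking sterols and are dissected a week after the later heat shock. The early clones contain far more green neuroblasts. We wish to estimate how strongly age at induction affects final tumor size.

Let a clone contain N neuroblasts. Their genotype is permanent, but fluorescence requires ongoing expression, so only a fraction f is visible. The green count is G = fN, which gives

G(early)/G(late) = [N(early)/N(late)] × [f(early)/f(late)].

The observed ratio is correct only when the fractions match. Early clones usually contain Chinmo-positive cells and keep growing. Late clones become quiescent-like within roughly a week, and many of their neuroblasts lose GFP. Thus f(late) falls, inflating the ratio, and a late clone can seem to shrink while N stays constant.

Because G alone cannot separate f from N, we need another marker. The dark cells retain Miranda. Induce sparsely, stain whole nerve cords, and obtain N by counting each contiguous cluster of supernumerary Miranda-positive cells with the GFP channel hidden. Discard solitary neuroblasts at positions seen in matched controls. Then reveal GFP, calculate f = G/N for each group, and compare sizes using N.

No standard value of f exists. Equating clusters with clones is also an assumption, so test whether young clones give f near one and uninduced cords lack clusters.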